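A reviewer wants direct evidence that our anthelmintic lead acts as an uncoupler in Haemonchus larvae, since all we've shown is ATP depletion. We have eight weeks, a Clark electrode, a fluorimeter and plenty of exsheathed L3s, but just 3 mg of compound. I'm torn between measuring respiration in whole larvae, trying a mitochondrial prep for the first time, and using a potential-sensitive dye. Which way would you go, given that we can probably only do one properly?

I'd measure whole-larva respiration, because increased oxygen consumption alongside your ATP depletion is strong evidence of uncoupling. Dye signals can also fall with respiratory inhibition, and a first mitochondrial prep could consume all eight weeks.

Start with 5,000 to 10,000 well-washed L3s per ml at 37 °C, adjusting for a steady slope. Titrate from 0.1 to 30 µM, since excess uncoupler inhibits, keeping DMSO below 1%. Include vehicle, FCCP (roughly 1 to 20 µM) and a cyanide background, using three larval batches. This should take under 1 mg.

Stimulation that persists with oligomycin is your most convincing result, provided oligomycin alone lowers respiration. If uptake is slow, preincubate for an hour. If even FCCP does nothing, switch by week three to TMRE, checking first for compound fluorescence.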